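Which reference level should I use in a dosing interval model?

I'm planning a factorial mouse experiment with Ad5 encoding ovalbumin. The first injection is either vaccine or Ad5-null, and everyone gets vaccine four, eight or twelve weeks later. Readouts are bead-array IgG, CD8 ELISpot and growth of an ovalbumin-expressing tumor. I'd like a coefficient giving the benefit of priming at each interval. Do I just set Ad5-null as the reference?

Add buffer-first mice at every interval and make them the reference. Ad5-null induces anti-vector immunity, which in mice typically diminishes or wipes out antibody and CD8 responses to the later insert, inflating your coefficient.

Fit log response against first injection, interval and their interaction. At each interval, vaccine versus buffer estimates priming, while null versus buffer estimates the vector's influence. Reports are inconsistent, so test the latter in both directions for IgG, spots and tumor protection separately. Antibody enhancement does occasionally happen, with fiber-displayed epitopes and, for reasons nobody knows, Friend virus antigens.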